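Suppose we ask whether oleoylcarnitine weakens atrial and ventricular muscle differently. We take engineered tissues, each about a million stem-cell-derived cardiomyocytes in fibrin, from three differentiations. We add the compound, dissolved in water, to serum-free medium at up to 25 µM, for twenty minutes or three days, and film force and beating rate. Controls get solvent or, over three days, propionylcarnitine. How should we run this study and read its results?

We first consider whether the lipid will reach the cells. Fibrin gel is mostly water, with pores far larger than the molecule, and diffusion across a few hundred micrometres takes roughly minutes. Binding to membranes will slow entry, so the core may lag at twenty minutes, but that hardly matters over three days. Both tissue types share the matrix and dimensions, so delivery is unlikely to create a difference between them, and we can compare them at equal bath concentrations.

We randomise tissues from each differentiation across doses and controls, record baselines, and renew the medium daily during long exposures. Because force depends on rate, and atrial tissues beat faster, we record spontaneous beating and then force at a common paced rate. We express each tissue relative to its baseline and matched controls, treating differentiations as the replicates.

Recovery on washout indicates reversible depression, while an effect absent with propionylcarnitine implicates the long acyl chain. We conclude that one muscle type is more sensitive if its paced force falls more steeply with dose across all three differentiations.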